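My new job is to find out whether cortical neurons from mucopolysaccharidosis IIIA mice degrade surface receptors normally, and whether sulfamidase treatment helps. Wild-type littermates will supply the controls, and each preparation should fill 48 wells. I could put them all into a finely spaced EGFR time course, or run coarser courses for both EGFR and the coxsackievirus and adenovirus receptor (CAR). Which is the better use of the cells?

Strain background would be the usual objection, but littermate controls cover it. The real issue is depth on one probe versus coverage of a branching process. A probe can't register trouble on a path it never takes, however often I sample it.

EGFR is spread across the membrane, whereas CAR uptake relies on lipid rafts. With EGFR alone I might wrongly call degradation intact and sulfamidase irrelevant. In the related disease MPS VII, human neurons can clear EGFR yet retain CAR, a failure that enzyme replacement reverses and progenitors don't show. That rests on little evidence, and entry route is just the suspected reason. For another disease in another species, it gives me grounds to check and no firm prediction.

I'll split the wells, using differentiated wild-type, mutant and treated mutant neurons. I'll bind EGF or, for CAR, canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C, then warm to 37°C without ligand. EGFR harvests will start at 0, 0.5, 4 and 24 hours, and CAR at 0, 0.5 and 2. Once those are tuned to give clear loss in wild-type neurons, I'll judge disease and treatment separately for each receptor.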